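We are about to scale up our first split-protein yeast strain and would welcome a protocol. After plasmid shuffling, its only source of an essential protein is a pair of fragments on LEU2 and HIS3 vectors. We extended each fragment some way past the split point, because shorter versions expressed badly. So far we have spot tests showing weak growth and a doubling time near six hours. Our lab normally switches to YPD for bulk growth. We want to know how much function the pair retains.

The main change from your lab's routine is to leave out the switch to YPD. Extending both fragments gave them a stretch of identical DNA, through which recombination can regenerate the whole gene. A cell that does this satisfies the need for the protein with one plasmid and escapes the growth penalty. Its descendants can supply detectable full-length protein by the next morning, and you would credit their activity to your fragments.

Here is the plan I would follow.

1. Make synthetic medium with 0.67% yeast nitrogen base, 2% glucose and supplements without leucine and histidine. Use it for everything, from stock plates to the last flask.
2. Start from a selectively maintained stock, at 30°C. Rich plates are fine for reading spot tests, but never pick cells from them.
3. Give your full-length control both markers, using an empty second vector, and culture it in the same medium.
4. Record a growth curve in that medium. Each expansion takes Ts × log2(target OD/starting OD), where Ts is the doubling time. At six hours, going from 0.1 to 0.8 takes eighteen hours.
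5. Collect the cells while growth is still logarithmic. If you run short of material, add flasks. Regard a culture that finishes well ahead of schedule as suspect.
6. Run every preparation beside the control on an immunoblot, with antibodies that detect both fragments. Throw out any in which the full-length band appears.

Continuous selection can keep that band undetectable, probably because recombinants that lose a marker cannot grow. Others might hold on to both markers, however, and neither the frequency nor the mechanism of reversion is well established. The blot is how you confirm that the precaution works for your strain.

Keep your extensions, since your fragments appear to need them for stable expression.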